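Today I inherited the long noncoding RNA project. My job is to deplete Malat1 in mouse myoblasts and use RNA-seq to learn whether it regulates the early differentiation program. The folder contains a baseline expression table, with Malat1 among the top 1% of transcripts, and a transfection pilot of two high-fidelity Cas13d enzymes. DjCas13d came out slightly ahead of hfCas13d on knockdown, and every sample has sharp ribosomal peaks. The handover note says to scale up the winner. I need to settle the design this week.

That top 1% ranking matters more than who won the pilot. Each bound target can activate Cas13d to cut unrelated RNAs, so DjCas13d could hand me hundreds of altered genes and make Malat1 look like a master regulator. Sharp ribosomal peaks would not exclude that. My non-targeting control would miss it too, since its enzyme stays inactive.

I will therefore use hfCas13d, which usually depletes about as well with far fewer side effects. If knockdown falls short, I will try new guides.

Labs disagree about these enzymes, so I need to check in myoblasts. I will co-transfect untargeted mCherry and, at 48 hours, divide its signal with the Malat1 guide by its signal with the control guide, for each enzyme. Ratios repeatedly under one would suggest collateral cleavage, though a normal ratio cannot rule it out.

My libraries will go to hfCas13d with targeting and control guides. Afterwards I will look for falling mCherry or Cas13d reads, and I will verify the main hits with antisense oligonucleotides.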